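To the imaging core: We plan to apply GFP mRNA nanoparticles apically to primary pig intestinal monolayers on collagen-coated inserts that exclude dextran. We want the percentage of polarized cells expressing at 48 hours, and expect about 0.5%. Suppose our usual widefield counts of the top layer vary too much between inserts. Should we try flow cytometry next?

Both methods assign a cell to the monolayer because it turns up in the same sample. When membership is judged that way, anything resting on a structure gets credited to it, and a little extra material can dominate a small signal. Chemists meet this with the pigment neuromelanin: so little dissolves that loosely associated compounds give prominent peaks in its spectrum.

Your equivalent would be unpolarized cells perched on a sealed sheet. They would meet the dose first, pass unnoticed in the dextran test and inflate apparent delivery. That is only a suspicion for pig intestine, but flow cytometry cannot resolve it.

Try confocal imaging next. Fix on the membrane, stain nuclei, ZO-1 and E-cadherin, and mount with a spacer. We will take full-height stacks in steps of 1 µm or less and inspect each positive in XZ and YZ. Cells sharing their neighbours' junctional belt go into one tally, and cells above it into another. Since epithelia can also expel cells after entry, please bring unexposed inserts, earlier time points and apical washes before we dismiss any overlying positives.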